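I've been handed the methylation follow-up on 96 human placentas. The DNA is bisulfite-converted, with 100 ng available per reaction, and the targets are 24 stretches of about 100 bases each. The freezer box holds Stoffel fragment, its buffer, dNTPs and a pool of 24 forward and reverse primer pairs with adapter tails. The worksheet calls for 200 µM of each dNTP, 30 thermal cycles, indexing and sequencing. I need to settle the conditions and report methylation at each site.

The usual approach is to supply dNTPs well above the polymerase's Km, and its flaw is that faster synthesis does not always give more of the right product. That matters when Stoffel fragment and Ampligase fill and seal inversion probes on converted DNA. Correct circles compete with empty and chimeric ones, and more dNTP can mean fewer inserts. For that job I would start at 5–50 nM for 16 hours near 50 °C, checking by sequenced titration because labs report mixed results.

But my box contains primer pairs, and the worksheet describes PCR. There is no ligation and no circle to form, so that competition is absent. Demand is also quite different. A gap fill copies each target once, whereas PCR makes copies of copies. A 25 µL reaction at 50 nM holds only 1.25 pmol of each nucleotide, enough for less than 2 ng of product. Going that low would starve my amplification.

I'll keep 200 µM and proceed normally.

1. I'll confirm that the primers match converted sequence and avoid CpGs where possible.
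2. I'll run a few spare samples over an annealing gradient, using the recommended buffer and magnesium, with a no-template control.
3. I'll check product sizes on a gel and choose the temperature giving clean amplicons with little primer dimer.
4. I'll sequence that small batch to confirm that all 24 regions appear, and adjust the primer amounts for weak ones.
5. I'll amplify the 96 samples alongside methylated, unmethylated and mixed standards to reveal amplification bias, then clean up, index and sequence them.
6. I'll trim primers, align to a converted reference and check conversion at non-CpG cytosines.
7. I'll report methylation at each adequately covered CpG as C reads divided by C plus T reads.

The worksheet's nucleotide concentration can stay as written.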